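A yeast colony can carry a correctly rebuilt leucine gene and still fail to grow without leucine. I came across this in reading about DNA repair reporters, where growth is taken as proof of repair. In certain mutants the plates undercount repairs that sequencing reveals. Nobody knows why, though delayed growth or silencing might explain it.

What I take from this is that having a piece of DNA and displaying its effect are separate achievements. Scoring the second loses some cases of the first.

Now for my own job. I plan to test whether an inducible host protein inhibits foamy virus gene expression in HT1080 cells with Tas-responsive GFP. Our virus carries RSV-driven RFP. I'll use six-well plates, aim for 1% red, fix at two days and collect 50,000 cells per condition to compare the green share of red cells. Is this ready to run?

RFP is my nearest equivalent to sequencing, since it reveals a genome whether or not Tas is made. GFP is my selective plate, needing Tas to get started from a weak promoter. The mechanisms needn't match for me to expect fewer green cells than infections, perhaps too few to measure inhibition well.

The size of the gap is something I have to look up: only about 10% activate by two days, even uninhibited. That leaves me 50 double positives, and five if inhibition brings the share to 1%. So I must resize. For 400 events at 1% red, I need 400,000 control cells and four million inhibited ones, adjusted after a pilot of each. I'll report both red titer and green share. And I'll keep this marker, because a Tas-linked one would hide the inactive majority and show inhibition as lost titer, with overlap still high.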